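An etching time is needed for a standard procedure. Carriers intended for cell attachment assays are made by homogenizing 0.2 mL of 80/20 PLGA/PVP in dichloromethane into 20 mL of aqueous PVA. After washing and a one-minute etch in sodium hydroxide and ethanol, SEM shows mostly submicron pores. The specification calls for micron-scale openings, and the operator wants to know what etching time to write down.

Correct the oil-to-water ratio before choosing a time. Particles made at this 1% v/v keep mainly submicron pores despite etching. Micron-scale pores form around 2–2.5%, somewhat above dichloromethane saturation (roughly 1–1.5%), and dwindle again from 3%. Remake the batch with 0.4 mL per 20 mL. Since evidence for the window is limited, also check 0.3, 0.5 and 0.6 mL by SEM. Then, if necessary, try etches of 0.5–3 minutes on the best batch. Five minutes can destroy the cores.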